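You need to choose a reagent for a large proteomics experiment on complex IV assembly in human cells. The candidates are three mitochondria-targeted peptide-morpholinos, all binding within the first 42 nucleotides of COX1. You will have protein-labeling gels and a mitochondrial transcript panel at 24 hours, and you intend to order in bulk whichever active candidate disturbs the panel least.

Score COX1 mRNA separately from the panel, or you may discard your best reagent. In one human line, a working 5′ blocker also depletes that message, through an unresolved mechanism.

Rank candidates by selective loss of newly labeled COX1 against internal-site and peptide-only controls, and penalize falls in untargeted RNAs. Don't require a ribosome inhibitor to reproduce any depletion. Those responses differ across labs and need checking in your cells.

Order the strongest blocker that spares other transcripts, and report its effect on COX1 mRNA with the proteomics.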